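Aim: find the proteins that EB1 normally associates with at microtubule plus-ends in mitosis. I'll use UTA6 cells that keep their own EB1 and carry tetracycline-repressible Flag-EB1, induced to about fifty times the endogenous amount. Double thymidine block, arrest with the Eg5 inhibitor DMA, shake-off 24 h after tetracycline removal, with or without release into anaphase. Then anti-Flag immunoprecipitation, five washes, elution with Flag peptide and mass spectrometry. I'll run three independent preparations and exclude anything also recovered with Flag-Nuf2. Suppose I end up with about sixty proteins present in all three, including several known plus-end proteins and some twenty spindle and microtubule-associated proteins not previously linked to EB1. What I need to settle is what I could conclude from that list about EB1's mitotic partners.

Let's start by counting where the bait can go. If native EB1 is roughly 0.2 µM, we have a few hundred thousand molecules per cell, and fiftyfold induction gives roughly 10 µM, or over ten million. A few thousand growing ends, each with several hundred preferred sites, offer only around a million places. EB1 favours those sites over the microtubule wall by roughly tenfold, but at 10 µM we saturate the tips and drive substantial wall binding. We should expect coated, possibly bundled microtubules and a large soluble pool, with only a small share of bait at plus-ends.

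That changes what we can capture. For a partner with a dissociation constant of 5 µM, simple binding gives about 4% occupancy at native EB1 levels and about two-thirds after induction. Wall-bound EB1 also meets spindle proteins that it might rarely encounter normally. These are just the kinds of protein in our new group of twenty.

Do the controls rescue us? Flag-Nuf2 removes bead and tag binders, but it does not coat microtubules. Washing removes loosely held material regardless of physiological relevance, and all three preparations share the same excess. Known partners would appear either way.

We can conclude that about sixty proteins co-purify with overexpressed EB1 in mitotic extracts. Some will be genuine partners, but the list cannot establish that the new ones normally bind EB1 or do so at plus-ends. We should titrate tetracycline to near-endogenous expression, or tag the native gene, confirm comet-shaped localisation, and repeat. Candidates then need endogenous co-immunoprecipitation and plus-end imaging.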